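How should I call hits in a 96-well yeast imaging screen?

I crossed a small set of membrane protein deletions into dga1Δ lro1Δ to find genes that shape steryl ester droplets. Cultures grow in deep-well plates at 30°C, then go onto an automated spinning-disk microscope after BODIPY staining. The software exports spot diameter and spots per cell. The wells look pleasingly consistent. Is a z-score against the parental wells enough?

**Best answer:** Ranking wells from 30°C plates is the standard approach, but here it will tend to miss real hits. Your cells contain only a few small droplets at that temperature, and even removing seipin barely shifts them. That holds on any microscope, and no scoring rule repairs it.

Regrow the plates at **37°C for 24 hours**. The cells then accumulate more steryl ester and more droplets, and seipin mutants show both minute and oversized ones. There is no need for a week of incubation.

Start at OD600 0.1 in well-aerated, inositol-free synthetic medium with 2% glucose. Run three biological replicates and duplicate plates at 30°C, with the parent and its sei1Δ derivative on each. Flag strains that die or fail to reach stationary phase.

Score whole diameter distributions, and make the software keep cells with zero spots. Believe negatives only where parental counts rise and sei1Δ stands out.

The benefit is established for seipin complex mutants, so other genes may differ. Heat also changes membrane lipids, which could contribute to a hit.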